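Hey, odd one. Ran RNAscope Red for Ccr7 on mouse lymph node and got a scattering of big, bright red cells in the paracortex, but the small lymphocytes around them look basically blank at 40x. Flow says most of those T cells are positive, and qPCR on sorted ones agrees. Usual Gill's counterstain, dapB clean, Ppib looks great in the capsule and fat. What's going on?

Most likely your counterstain is hiding the signal. A resting T cell is nearly all nucleus, so its few small red dots sit on or against dark blue and disappear. The big bright cells are probably migratory dendritic cells, which carry far more Ccr7 and have cytoplasm to show it in.

Put the existing slide under a fluorescence microscope with a Cy3 or Texas Red filter, since Fast Red fluoresces. Dots across the paracortex, with fewer in follicles and essentially none on dapB at the same exposure, would settle it. Next time, try 10 to 25% Gill's for 15 to 30 seconds, or use DAPI with aqueous mountant and count in fluorescence.

Check Ppib in the lymphocytes the same way, because capsule and fat say little about the paracortex. If it is weak there even by fluorescence, suspect pretreatment or fixation. Crisp nuclei suggest underdigestion, so compare 15 and 30 minutes of retrieval. A mushy center suggests underfixation, which calls for less protease or a new node fixed for 16 to 32 hours.

If lymphocyte Ppib is good but Ccr7 stays faint, extend Amp 5 from 30 to 60 minutes, alongside dapB. Expect only a few dots per T cell and some blanks, as a section samples just part of each cell.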